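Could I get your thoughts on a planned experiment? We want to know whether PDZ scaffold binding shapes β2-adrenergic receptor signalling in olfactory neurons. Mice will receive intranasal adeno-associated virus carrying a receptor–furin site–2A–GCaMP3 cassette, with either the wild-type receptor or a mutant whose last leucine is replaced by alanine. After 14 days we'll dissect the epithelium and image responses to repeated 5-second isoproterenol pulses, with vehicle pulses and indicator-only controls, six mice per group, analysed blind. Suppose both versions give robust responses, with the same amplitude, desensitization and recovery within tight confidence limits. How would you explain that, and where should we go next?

The likeliest explanation is that neither receptor can bind PDZ scaffolds, because your cassette blocks the motif in both. The matching responses would therefore not tell you whether scaffold binding matters.

The β2 receptor ends in DSLL, and PDZ proteins such as NHERF and SNX27 recognise that last leucine together with its free carboxylate. Even one extra residue disrupts binding. Would the furin site restore the native end? It would not, because furin cuts after its recognition sequence, leaving linker residues attached. Moreover, furin works inside the secretory pathway, whereas the receptor's tail faces the cytosol, so the whole site and roughly 20 residues of 2A probably remain.

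Such an extension generally leaves ligand binding and G protein coupling intact, which fits your robust responses. However, it has already removed the interaction that the leucine-to-alanine change was meant to remove. Blinding and tight confidence limits cannot rescue that comparison.

I would rebuild both constructs so that the receptor ends at its own stop codon, using receptor–IRES–GCaMP3 or GCaMP3–2A–receptor. The latter leaves only a proline on the receptor's N-terminus. Before using more mice, confirm in cultured cells that both reach the surface and that the wild type binds NHERF or SNX27 while the mutant does not. Then repeat the imaging, adding a longer agonist exposure and recovery period, since PDZ-dependent recycling takes minutes and brief pulses may cause little internalization.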